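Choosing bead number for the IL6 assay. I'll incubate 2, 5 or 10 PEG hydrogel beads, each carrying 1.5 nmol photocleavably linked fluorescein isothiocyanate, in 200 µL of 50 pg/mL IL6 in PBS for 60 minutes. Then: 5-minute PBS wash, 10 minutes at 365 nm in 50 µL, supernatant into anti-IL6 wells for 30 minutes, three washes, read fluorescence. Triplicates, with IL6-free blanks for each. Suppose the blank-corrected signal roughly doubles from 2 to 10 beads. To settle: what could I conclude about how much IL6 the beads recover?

If I picked ten beads and later found that they recovered little more IL6 than two, what would I have missed? I'm reading fluorescence, which is the amount of IL6 multiplied by the dyes on each molecule, so I need that second number to stay constant.

The 200 µL contains 10 pg of IL6, roughly 0.5 fmol, against 3 to 15 nmol of isothiocyanate. Almost none is consumed by protein, and a PBS wash doesn't quench it. Light then releases that unreacted dye alongside the IL6, giving up to 60 µM with two beads and 300 µM with ten. It has about 40 minutes to label IL6's remaining amines. My blanks capture dye attaching to the antibody and blocker, but they contain no IL6, so they cannot reveal this extra labelling.

Is it fast enough to matter? Starting from one dye per molecule, adding about 0.3 with two beads and 1.7 with ten would double the signal at identical recovery. Labelling is slow at pH 7.4, but capture relies on the same reaction. Averaged over the liquid, capture uses 15 to 75 µM for 60 minutes, so the exposure after release is up to nearly three times greater. Unless the beads strongly concentrate IL6, chemistry fast enough to capture much of it should also add dyes afterwards. Heavy labelling could also quench fluorescence or weaken antibody binding, so I can't simply correct for it.

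I could conclude only that ten beads give twice the signal, which could reflect more IL6, brighter IL6 or both. I'd quench the beads with glycine or ethanolamine at about pH 8.5 after capture, wash, and only then illuminate. I'd also measure IL6 depletion from the incubation liquid by ordinary ELISA, against a bead-free tube, before choosing the bead number.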